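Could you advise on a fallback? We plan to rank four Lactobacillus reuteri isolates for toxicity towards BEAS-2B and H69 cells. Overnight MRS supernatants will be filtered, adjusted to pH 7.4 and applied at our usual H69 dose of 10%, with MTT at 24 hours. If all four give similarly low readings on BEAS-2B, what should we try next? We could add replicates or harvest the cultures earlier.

Most people would blame acidity, but your adjustment to pH 7.4 takes care of that. I would look instead at the dose, which comes from one cell type and is being imposed on another. Once an exposure disables the responding system, different treatments look alike because they all share the damage.

Neuroscientists meet this when silencing inhibitory neurons with light. Too much can leave the cortex lastingly abnormal, probably through loss of stabilising inhibition, so that test and control trials are both compromised.

What your samples share is MRS. Uninoculated broth can halve the BEAS-2B signal at around 3% in 24 hours, while H69 needs around 33%. At 10%, even a harmless isolate would look toxic to airway cells. Extra replicates and younger cultures deliver just as much broth, and dividing by a badly damaged broth control only gives unstable ratios.

Dilute instead, preferably from the outset. Mix 80 µL of pH-matched broth with 1,920 µL of cell medium to make 4%, then transfer 1 mL into 1 mL repeatedly down to 0.0625%. Prepare each supernatant identically. Find the highest broth concentration that keeps both lines near 90% of untreated viability, which may be under 1%, and rank your isolates against matched broth at or below it.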